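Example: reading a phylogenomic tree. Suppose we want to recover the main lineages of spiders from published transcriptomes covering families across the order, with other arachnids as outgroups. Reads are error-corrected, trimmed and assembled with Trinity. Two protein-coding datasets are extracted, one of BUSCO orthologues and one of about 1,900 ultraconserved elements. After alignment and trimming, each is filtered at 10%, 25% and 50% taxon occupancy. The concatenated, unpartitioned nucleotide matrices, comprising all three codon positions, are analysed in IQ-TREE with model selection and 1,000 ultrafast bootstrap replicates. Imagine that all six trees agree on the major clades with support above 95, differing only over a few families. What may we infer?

Concatenation pools sites from many genes to estimate one tree, and the bootstrap measures how consistently those sites support each branch under the chosen model. Changing the locus set and occupancy threshold tests dependence on gene choice and missing data. The six matrices overlap, so they are sensitivity checks rather than independent replications.

All six also include third codon positions, which are largely saturated over hundreds of millions of years. Could they share a misleading signal? Rate variation in the model discounts fast sites, while the slower first and second positions supply abundant information about well-separated lineages. Any remaining compositional bias is most likely to win where a short internal branch joins long ones, and is unlikely to manufacture the major groups wholesale.

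We may therefore infer that the major clades are well supported and robust to locus choice and occupancy. The families that move remain unresolved, even if individual trees place them confidently. Those placements, and any claim resting on a very short deep branch, warrant amino acid and gene-tree analyses.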